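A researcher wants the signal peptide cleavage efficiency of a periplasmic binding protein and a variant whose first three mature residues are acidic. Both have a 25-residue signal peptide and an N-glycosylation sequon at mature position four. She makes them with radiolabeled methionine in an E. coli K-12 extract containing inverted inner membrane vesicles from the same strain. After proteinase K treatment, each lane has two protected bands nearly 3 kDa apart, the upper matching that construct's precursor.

Start from what contributes to a chain's mass:

Mass = mature mass + 0.11 kDa × retained signal residues + 2–3 kDa × glycans.

With ER membranes, the last two terms can be confused. Acidic residues between the cleavage site and a nearby sequon can prevent glycosylation while sparing cleavage, so the mutant runs below a wild type that is glycosylated even beside a working export motif. That outcome is inconsistent across mutants and labs, and needs checking with asparagine-to-glutamine standards and Endo H.

These vesicles, however, come from E. coli K-12, which has no N-glycosylation machinery. The glycan term is zero for both proteins. Only the signal peptide remains, contributing 25 × 0.11, or about 2.8 kDa, which matches the spacing. The usual reading of precursor above and mature protein below is correct.

Band intensity is proportional to molecules multiplied by labeled methionines per molecule. For mature and precursor intensities M and P, with methionine counts m and p, it follows that:

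Cleaved fraction of protected chains = (M/m) ÷ (M/m + P/p).

She can compare this fraction directly between constructs.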